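Biological functions overlap in their parts, so a deletion aimed at one can take a neighbour with it. Two things I've been reading fit that pattern.

Removing a fungal protein's long predicted export signal can stop a plant immune receptor from responding to it. The cut possibly includes residues that keep the protein stable or recognisable, and a true target gets discarded.

In starved Zymomonas bacteria, deleting ATP synthase's catalytic portion abolishes the ATP rise after acid. But the mutant also responds poorly to glucose, which needs no synthase, and nobody knows why. Neither negative result means much until the altered system is shown capable of responding.

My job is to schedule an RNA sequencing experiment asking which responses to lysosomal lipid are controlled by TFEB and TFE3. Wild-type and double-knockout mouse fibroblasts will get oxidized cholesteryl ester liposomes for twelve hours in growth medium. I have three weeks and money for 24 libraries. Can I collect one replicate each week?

My knockout corresponds to the trimmed protein and the bacterial mutant, and its untested ability is taking in liposomes. If that is impaired, nearly every lipid-responsive gene could look dependent on these factors. I can't try a shorter cut, as the plant workers can, so I must control delivery instead.

These fibroblasts can accumulate less dextran and no detectable liposomal cholesterol despite being fed, probably because pinocytosis falls. Labs don't agree on this, so week one goes to checking. I'll run doses and times in both lines, with extra high doses for the knockout, and measure washed-cell cholesterol above vehicle per milligram of protein.

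Three replicates then go into weeks two and three. Each will have wild type, knockout at equal dose and knockout at equal load, all with matched vehicles, making 18 libraries. Sister wells will confirm the loads before I submit any RNA.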